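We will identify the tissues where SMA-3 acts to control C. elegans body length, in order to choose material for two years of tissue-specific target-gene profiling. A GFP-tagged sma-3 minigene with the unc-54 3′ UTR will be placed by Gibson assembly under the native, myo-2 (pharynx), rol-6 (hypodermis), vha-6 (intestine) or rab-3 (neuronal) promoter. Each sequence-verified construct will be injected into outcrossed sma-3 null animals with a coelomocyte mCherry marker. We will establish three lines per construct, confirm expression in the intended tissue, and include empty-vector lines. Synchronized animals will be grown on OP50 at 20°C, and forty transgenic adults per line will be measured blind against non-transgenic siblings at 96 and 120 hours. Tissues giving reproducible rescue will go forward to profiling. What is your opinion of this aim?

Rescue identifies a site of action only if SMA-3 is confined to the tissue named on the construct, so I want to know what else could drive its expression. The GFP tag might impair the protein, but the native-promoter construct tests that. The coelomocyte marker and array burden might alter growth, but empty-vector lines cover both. Expression driven by the cassette itself would tend to rescue across the whole panel, which would be conspicuous. What about the opposite error, losing a real site because its only promoter is unsuitable?

The hypodermis rests entirely on rol-6. This cannot be predicted from its expression pattern, but a small amount of experimental data on sma-3 suggests that this collagen promoter can fail to restore length where another hypodermal promoter, elt-3, partly succeeds. Labs' results are mixed, so it needs testing locally.

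None of the controls would expose that failure. The native construct validates the protein, GFP confirms its location, and empty vectors set the baseline. All three lines share the promoter, so they could agree on a false negative.

I would make elt-3 the main hypodermal driver and also test myo-2 with and without the rol-6 construct, using three lines each. Rescue by elt-3, or extra rescue from adding rol-6, would keep the hypodermis in the profiling.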